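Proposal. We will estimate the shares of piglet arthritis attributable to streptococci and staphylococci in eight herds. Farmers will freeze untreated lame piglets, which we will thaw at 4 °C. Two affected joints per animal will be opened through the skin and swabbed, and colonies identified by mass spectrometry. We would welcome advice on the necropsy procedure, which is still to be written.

Review. One of your candidate causes normally lives on the layer that you will cut through. Whenever that is so, incomplete decontamination favours that candidate, and rapid heating is likely to be incomplete, probably because it misses protected niches.

Staphylococcus hyicus surviving among the hairs would be identified perfectly well and wrongly attributed to the joint. The staphylococcal share would be inflated, and streptococci might go unnoticed on crowded plates.

Please specify 70% alcohol followed by flaming, rather than searing alone. The text should require dirt removal, alcohol, full evaporation, removal of the bottle and wipes, and 2–4 seconds of Bunsen flame before a sterile incision. Mixed cultures should fall from around two thirds to around one third, though the benefit is not firmly established.

That residue could still distort your shares. Budget for a third swab per piglet, taken before the others from a normal-looking opposite joint. Such joints are occasionally infected too, so use histology in doubtful cases, and report every species' frequency in controls beside its frequency in affected joints.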